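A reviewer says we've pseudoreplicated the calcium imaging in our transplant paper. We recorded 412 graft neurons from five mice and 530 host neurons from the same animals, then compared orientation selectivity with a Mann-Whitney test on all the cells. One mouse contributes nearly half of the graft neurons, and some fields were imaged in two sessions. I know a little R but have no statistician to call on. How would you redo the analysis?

The reviewer is right, because cells from one mouse aren't independent. I would make the main analysis a paired comparison across your five mice, supported by a mixed model.

Remove the duplicates first. Match cells across repeated fields and average their values or, if matching is unreliable, keep one session per field by a neutral rule, such as the first. Build a data frame with one row per neuron and columns for mouse, field, type and osi, using identical inclusion criteria for graft and host.

Then calculate mean graft and host selectivity within each mouse and run t.test(graft, host, paired = TRUE) on those five pairs. Each animal counts equally, so your heavily sampled mouse can't dominate. Report the mean difference and its 95% confidence interval. Avoid the paired Wilcoxon test, since five pairs can never give a two-sided p below 0.0625.

For the mixed model, load lmerTest and fit m <- lmer(osi ~ type + (1 + type | mouse) + (1 | mouse:field), data = d). The random slope matters because it lets the graft effect vary between animals. With pbkrtest installed, use summary(m, ddf = "Kenward-Roger") for a small-sample test. A singular fit is common with five mice. If that happens, rely on the paired analysis, since dropping the slope can exaggerate significance. Check the residuals too, and if values crowd towards zero or one, consider a beta model in glmmTMB, remembering that exact zeros and ones need special handling.

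Repeat the analysis leaving out each mouse in turn, looking at whether the effect keeps its size and direction. Plot the cells by animal with the paired means joined, and give cell and field counts for each.

In your response, accept the point and replace the Mann-Whitney result. If significance disappears, report the estimate and soften the claim. If your claim is that graft neurons resemble host neurons, a nonsignificant test won't establish that, so state how large a difference the interval still allows.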